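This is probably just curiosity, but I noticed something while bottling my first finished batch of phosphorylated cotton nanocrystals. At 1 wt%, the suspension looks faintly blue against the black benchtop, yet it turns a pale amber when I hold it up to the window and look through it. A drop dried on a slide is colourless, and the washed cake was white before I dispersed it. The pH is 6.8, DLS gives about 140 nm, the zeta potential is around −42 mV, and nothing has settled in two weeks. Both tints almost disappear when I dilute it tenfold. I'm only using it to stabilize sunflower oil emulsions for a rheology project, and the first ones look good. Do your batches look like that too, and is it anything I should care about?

That's just how a good nanocrystal suspension should look, and there's nothing to fix. I have no batches of my own, but this opalescence is well known. Particles smaller than the wavelength of light scatter blue more strongly than red. Against the black bench you see the scattered blue, and against the window you see the amber light that remains, just as with a blue sky and a sunset.

Your white cake, colourless dried drop and fading on dilution all fit, and a coloured impurity wouldn't switch tint with the lighting. A size of 140 nm, a zeta potential of −42 mV and two weeks without settling also point to a stable dispersion, so carry on with the emulsions.

Keep the stock in the fridge, without letting it freeze, and photograph it against the bench now. A later batch that looks milkier in the same bottle at the same concentration probably needs more dispersing.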